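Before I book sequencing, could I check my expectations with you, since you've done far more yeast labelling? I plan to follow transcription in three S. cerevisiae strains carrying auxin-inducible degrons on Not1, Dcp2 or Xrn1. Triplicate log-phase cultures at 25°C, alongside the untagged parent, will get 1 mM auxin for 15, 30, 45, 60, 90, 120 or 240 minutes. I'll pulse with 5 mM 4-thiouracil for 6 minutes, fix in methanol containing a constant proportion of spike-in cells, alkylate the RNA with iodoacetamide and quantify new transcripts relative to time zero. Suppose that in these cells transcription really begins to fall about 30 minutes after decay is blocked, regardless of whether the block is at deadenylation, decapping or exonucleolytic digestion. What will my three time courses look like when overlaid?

Each observed onset is the sum of the time needed to deplete the protein enough to block decay, the assumed 30-minute delay, and a few minutes of averaging from the pulse. Only the first should differ between strains.

Unequal depletion could therefore imitate an effect of pathway position. However, working yeast degrons at 1 mM auxin typically remove most of their target within roughly 10–30 minutes. Differences of five or ten minutes would barely be resolved by samples spaced 15–30 minutes apart. A convincing stagger would require one protein to remain functional for about half an hour longer. That is possible with a poor degron, but nothing given suggests one, and a western blot of the early time points would check it before sequencing.

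Blocking decay also preserves transcripts made during the pulse. For an mRNA with a half-life of 10–20 minutes, roughly 10–20% of the labelled molecules would normally be lost within six minutes. Preventing that loss could produce a small early rise and soften the initial decline, but would not conceal a substantial fall. Accumulating old RNA will lower the labelled fraction even at constant transcription, so the quantity to plot is labelled reads relative to the spike-in, which the design already allows.

Under the stated assumption, the three curves should have approximately the same timing. They should stay near baseline, or slightly above it, at 15 and 30 minutes, begin falling around 45–60 minutes after auxin, and be clearly lower by 90–120 minutes. Their depths and 240-minute values may differ, since a shared onset does not imply equal severity or secondary effects. No systematic ordering from Not1 to Dcp2 to Xrn1 is expected, and an offset of one early time point should be compared with the depletion times before being given a mechanistic meaning.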